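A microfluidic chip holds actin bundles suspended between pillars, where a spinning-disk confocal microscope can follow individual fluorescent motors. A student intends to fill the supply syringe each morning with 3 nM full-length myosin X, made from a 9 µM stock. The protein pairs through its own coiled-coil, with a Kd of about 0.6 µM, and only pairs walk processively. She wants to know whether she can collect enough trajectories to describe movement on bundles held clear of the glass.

Each trajectory comes from an active dimer that reaches a bundle intact, so we follow the dimers from tube to chip.

In the stock, monomer M and dimer D satisfy Kd = M²/D, and total chain concentration is C = M + 2D. Solving gives

M = (Kd/4)(√(1 + 8C/Kd) − 1).

The paired fraction, f = 1 − M/C, is 83% at 9 µM and about 1% at 3 nM. The second figure seems to predict empty bundles, but it applies only after equilibration.

The approach to equilibrium obeys dD/dt = k_on·M² − k_off·D. Dilution initially leaves f unchanged while making association very slow, so

f(t) ≈ f_final + (f_stock − f_final)exp(−k_off·t).

Here that is 0.01 + 0.82exp(−k_off·t). Dimers therefore start at about eighty times their final abundance. Because Kd fixes only the ratio k_off/k_on, a guessed rate cannot establish that they vanish before imaging. Autoinhibition reduces the active share, but a minority is enough.

The quantity she controls is t, which leads to this procedure.

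1. Keep the native protein at 9 µM, using a strictly monomeric tag away from the tail. No cargo or zipper is needed to begin.
2. Prepare and focus the chip first.
3. Replace the morning syringe with a fresh dilution for every loading, injected immediately through the shortest available path. Time in the tubing counts toward t.
4. At 1 mM ATP, acquire 5–10 frames per second for a few minutes, since runs last around three seconds.
5. Using unbleached fields, plot runs per actin length per minute against t, and collect data while the rate remains useful.
6. Compare with protein left diluted before injection. A lower rate would support carryover.

Freshly diluted myosin X provides usable runs, but its dimer lifetime has not been established, so this kinetic explanation is likely rather than proven. If delivery takes longer than the dimers survive, the advantage is lost.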